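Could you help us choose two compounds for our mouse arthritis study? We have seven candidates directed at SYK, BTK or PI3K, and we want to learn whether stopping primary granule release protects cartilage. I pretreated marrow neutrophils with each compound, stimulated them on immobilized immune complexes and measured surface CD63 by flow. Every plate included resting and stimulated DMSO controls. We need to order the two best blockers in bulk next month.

Most people would order the two compounds with the lowest CD63, but that could discard your best blocker. Other vesicles also carry CD63, and about half the signal can survive a complete block of myeloperoxidase (MPO) release. The gap depends on the pathway, which matters when candidates have different targets. Evidence on its size is thin, so measure cargo before ordering.

1. Pilot the stimulus, since MPO may only double, and set replication from the scatter.
2. Give each compound and DMSO matched resting and stimulated wells. Kinase disruption can lower resting CD63, which a shared baseline would count as inhibition.
3. Chill, spin and assay the supernatants by MPO ELISA. Stain the cells for CD63, Ly6G and viability, and reject toxic compounds because dead cells leak MPO.
4. For each readout and experiment, calculate percent inhibition as 100 × (1 − compound rise / DMSO rise), where each rise is stimulated minus its own resting value.

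Choose on mean MPO inhibition across at least three independent experiments. Where CD63 disagrees, confirm with released elastase before committing animals.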